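A fragment of the cell protein Alix holds the viral protein Gag at two places. A mutation can break one hold, yet the proteins still come out of an extract together, because the other suffices. The mutation wrongly appears to have spared their interaction.

Fly memory neurons that express the channel NaChBac for several days almost stop firing, yet calcium signals in their axons can look normal. Slow voltage changes probably let calcium in instead. In both cases, an outcome outlives the loss of one of its sources.

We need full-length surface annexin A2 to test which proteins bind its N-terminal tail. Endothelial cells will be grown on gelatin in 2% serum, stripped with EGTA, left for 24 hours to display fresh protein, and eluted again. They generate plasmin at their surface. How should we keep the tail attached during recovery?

Tail loss is another outcome with two sources, so stopping one will leave it going. Plasmin corresponds to the broken hold or the lost firing, and a second protease to whatever carries on. Blocking only plasmin would leave clipped protein, and real binding partners could be missed. Here, though, telling the routes apart isn't enough, because both must be shut.

A chymotrypsin-like activity, probably from serum, can make most of the 33 kDa form in these cultures, and plasmin makes an almost identical band.

1. Strip with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C.
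2. Start recovery with both 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin.
3. Blot the eluate with a C-terminal antibody, and use it only if signal below 36 kDa is very faint.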